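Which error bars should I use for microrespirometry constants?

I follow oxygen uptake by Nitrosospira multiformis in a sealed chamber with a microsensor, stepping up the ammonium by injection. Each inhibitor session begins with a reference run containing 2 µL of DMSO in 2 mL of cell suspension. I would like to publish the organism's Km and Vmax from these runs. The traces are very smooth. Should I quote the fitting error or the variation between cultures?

Use confidence intervals across independent cultures, but first deal with a bias that neither error bar captures. Your chamber holds 0.1% DMSO, enough to lower both apparent constants by perhaps a tenth to a third in cells that would grow normally. N. multiformis looks more vulnerable than Nitrosomonas europaea. Oxygen uptake reflects the same ammonia oxidation as a nitrite assay, so a microsensor offers no protection, however smooth the trace.

Not every lab sees the same effect, so test it in your chambers. Divide about four washed cultures into aliquots with and without DMSO. Titrate each to saturation in parallel, or alternate the order if you have one chamber, keeping pH and temperature fixed and oxygen plentiful.

Fit the runs individually and form within-culture ratios, DMSO over solvent-free, for each constant. On the log ratios, calculate mean ± t × SD/√n, then exponentiate to get 95% limits. Your old runs are reusable only if both intervals lie within your acceptable error. Publish the solvent-free constants, and state any solvent shift alongside them.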